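An antibody reports only the sites it can bind. In brain tissue where alpha-synuclein is aggregating, one antibody can make nerve terminals look empty while another still finds the protein there. Aggregation possibly conceals the first antibody's site.

Likewise, mosquito guts full of malaria parasites can look uninfected with one surface antibody after paraformaldehyde fixation, which probably alters the shape it recognises. Both blanks reflect failed recognition.

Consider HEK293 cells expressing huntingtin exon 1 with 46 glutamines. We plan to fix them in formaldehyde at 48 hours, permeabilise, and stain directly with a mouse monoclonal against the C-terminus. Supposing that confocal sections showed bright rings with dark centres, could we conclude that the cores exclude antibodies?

That conclusion would rest on one site, which may be unavailable wherever protein is packed or fixed. The dark centre corresponds to the blank terminal or gut, so a core that admits antibodies could be declared sealed.

Huntingtin rings depend on the clone: another antibody can fill the same inclusions, for reasons still unknown. Co-stain with a proline-repeat antibody from another host, without epitope retrieval, and include untransfected cells. Compare line profiles through the centres. If one signal fills the other's ring, general exclusion is unlikely, and you can report that rim and core differ in epitope availability. If several clones all give rings, leave the explanation open.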